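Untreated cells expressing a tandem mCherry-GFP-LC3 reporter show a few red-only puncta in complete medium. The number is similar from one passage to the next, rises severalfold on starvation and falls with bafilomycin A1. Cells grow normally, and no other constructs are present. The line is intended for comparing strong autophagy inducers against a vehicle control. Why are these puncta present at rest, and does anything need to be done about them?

The puncta are autolysosomes produced by normal basal autophagy, and nothing needs to be done about them. Cells turn over cytoplasm even in complete medium. When the reporter reaches an acidic lysosome, GFP is quenched, while mCherry stays fluorescent and resists degradation, so a few red-only spots are expected at rest.

Your controls show that the reporter works. Starvation increases delivery to lysosomes, bafilomycin A1 blocks acidification and reduces the red-only signal, and the stable baseline leaves plenty of room to detect strong inducers.

For the comparison, I would do the following:

1. Include a matched vehicle in every experiment, with 2 to 4 hours in EBSS as the positive control. Adding 100 nM bafilomycin A1 for the last 2 to 4 hours in parallel wells helps confirm that a response reflects flux.
2. Keep confluence and feeding time consistent, since crowding and spent medium raise the baseline.
3. Count red-only and double-positive puncta per cell with fixed imaging settings and thresholds, using roughly 50 cells per condition in each of three independent experiments. More red-only puncta indicate induction, whereas a buildup of double-positive puncta alone suggests a late block.

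Image live if you can, because fixation removes the pH gradient and can restore some GFP fluorescence, making autolysosomes look yellow.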